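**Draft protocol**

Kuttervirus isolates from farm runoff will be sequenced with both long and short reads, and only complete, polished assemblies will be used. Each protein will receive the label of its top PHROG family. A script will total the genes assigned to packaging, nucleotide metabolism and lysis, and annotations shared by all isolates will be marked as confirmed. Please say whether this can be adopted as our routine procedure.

**Comments**

Broken genes could distort the totals, but complete, polished assemblies largely remove that worry. My concern is that agreement is counted as confirmation when every observation draws on the same reference. A match establishes where something is filed. If the file has the wrong heading, all its members repeat the error unanimously.

Your isolates would share each PHROG heading, so a misnamed family would inflate one total, deplete another and be stamped as confirmed.

In particular, expect one packaging gene too many and one nucleotide metabolism gene too few wherever phrog_800 keeps its September 2021 label, "terminase small subunit". That name is probably wrong. In Kuttervirus the gene is distant from the usual terminase pair, has nucleotide metabolism neighbours, and encodes a protein matching deoxynucleoside kinase structures. Add these steps before counting:

1. Flag duplicates of normally single roles. Of two small terminases, favour the one beside the large subunit.
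2. Search all profiles against pdb70, considering hits above 80% probability and below an E-value of 1e-3, and inspect coverage.
3. Read the neighbouring genes. If they and the structures agree on another function, override the label whatever its score. If they conflict, report uncertainty.
4. Check that the arrangement recurs in relatives and that another gene fills any essential role removed.
5. Where these checks support it, enter phrog_800 as "putative deoxynucleoside kinase", with the original label, release and evidence.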